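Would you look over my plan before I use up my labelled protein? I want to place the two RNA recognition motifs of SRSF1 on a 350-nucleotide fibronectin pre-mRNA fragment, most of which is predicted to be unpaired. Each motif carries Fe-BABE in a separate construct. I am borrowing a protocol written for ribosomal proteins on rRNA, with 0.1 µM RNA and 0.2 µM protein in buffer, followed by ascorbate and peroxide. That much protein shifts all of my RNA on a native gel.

Your RNA is mostly unpaired, whereas that protocol assumes a folded target with a well-defined binding site. SRSF1 accepts many sequences, so it may cleave from weak sites throughout your fragment. A complete gel shift does not exclude this.

Add splicing-competent nuclear extract to 9% by volume, with 1 mM ATP and 20 mM creatine phosphate. Its proteins probably fill the weak sites, an effect that can matter more than its radical scavengers. Avoid reticulocyte lysate, where catalase would consume your peroxide. Also raise the conjugate to 0.9 and 1.2 µM, as 0.2 µM may no longer suffice.

After 30–45 minutes of binding at 30°C, move to ice, let the samples cool, and run a 10-minute cleavage with 5 mm fresh ascorbic acid and 0.025% peroxide. Treat mock-conjugated cysteine-free SRSF1 identically. Normalize the primer extension lanes using bands that never change, and regard twice the control intensity as a strong cut.

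I cannot promise how much you will gain, since the evidence is sparse. Spend a little protein on a titration with and without extract, then commit the rest to whichever yields the best reproducible ratios.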